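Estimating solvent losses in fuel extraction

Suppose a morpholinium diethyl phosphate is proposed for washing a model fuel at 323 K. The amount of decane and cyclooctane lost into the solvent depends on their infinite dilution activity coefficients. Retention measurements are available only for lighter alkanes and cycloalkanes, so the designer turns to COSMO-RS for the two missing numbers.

The natural choice, BP-TZVPD-FINE, can overestimate alkane coefficients tenfold, making fuel losses look far too small. Its strength lies with alcohols, ketones and ethers. For hydrocarbons in diethyl phosphates, begin with the cheapest level, BP-SVP-AM1. It generally underestimates, but less than BP-TZVP does, and a twofold margin is prudent.

Because reports conflict, confirm the choice using the lighter compounds. Calculate them at all three levels, express the results per ion pair, and take ln(predicted/measured). Within each family, adopt the level whose root mean square is lowest, however cheap it is.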